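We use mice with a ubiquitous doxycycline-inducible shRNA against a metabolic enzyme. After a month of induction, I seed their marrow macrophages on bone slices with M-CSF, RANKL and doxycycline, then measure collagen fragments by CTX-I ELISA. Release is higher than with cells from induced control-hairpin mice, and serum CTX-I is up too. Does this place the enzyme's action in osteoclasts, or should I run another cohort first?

**Accepted answer:** Another cohort induced that way would leave the location just as uncertain. You silenced the enzyme across the body, so other tissues had a month to condition the marrow. That alone could raise both serum and culture CTX-I, even if knockdown within osteoclasts does nothing.

Spend those mice on starting knockdown after isolation. Take macrophages from uninduced animals of both hairpin lines and check that enzyme levels start out normal. Culture each preparation with and without doxycycline. Once an immunoblot shows depletion comparable to your earlier cultures, seed equal viable numbers on slices. Include a nonsaturating RANKL dose and a no-RANKL control, and count TRAP-positive multinucleated cells alongside the ELISA.

Your estimate is the doxycycline-induced change with the targeting hairpin minus the change with the control hairpin. Check its confidence interval against your existing effect. If the rise reappears, you have support for action within the lineage. If it is clearly absent, investigate other cells with tissue-restricted knockdown, remembering that culture omits early progenitor stages and some bodily signals. Until then, leave "osteoclast-intrinsic" out of the manuscript.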